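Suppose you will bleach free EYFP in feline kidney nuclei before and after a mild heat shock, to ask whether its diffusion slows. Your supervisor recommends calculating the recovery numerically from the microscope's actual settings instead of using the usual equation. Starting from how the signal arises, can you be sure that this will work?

Molecules diffuse while being bleached, so each component obeys ∂c/∂t = D∇²c − k(x,t)c, where c is fluorescent concentration and k is bleach rate. Signals add, so a slow fraction f gives F = (1 − f)F_fast + fF_slow.

The usual equation omits diffusion during bleaching and absorbs any f into D. So yes, simulation repairs that omission, although it cannot prove a pool, which hindered diffusion can imitate.

Solve within each condition's nuclear outline, using real timing. Since labs' findings diverge, test f = 0 first in both. Admit f only if it erases a repeated mismatch, then compare fast D and f separately.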